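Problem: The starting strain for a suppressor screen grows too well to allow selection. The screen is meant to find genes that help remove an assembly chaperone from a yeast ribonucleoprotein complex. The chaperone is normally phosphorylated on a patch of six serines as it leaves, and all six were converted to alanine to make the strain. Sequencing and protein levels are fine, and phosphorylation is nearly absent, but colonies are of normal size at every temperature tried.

Possible cause: So many replacements may weaken attachment enough that the chaperone no longer needs phosphate to leave. Fewer replacements can give a sicker strain.

Remedy: Mutate just the best kinase-consensus serines, plus overlapping pairs among them. Without a clear consensus, mutate each half and the middle of the patch. Compare all with wild type and the existing strain on plates and gradients. Screen with the slow grower showing the greatest retention.

Check: This explanation is not well established, so test whether the six-alanine chaperone still leaves after kinase depletion.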